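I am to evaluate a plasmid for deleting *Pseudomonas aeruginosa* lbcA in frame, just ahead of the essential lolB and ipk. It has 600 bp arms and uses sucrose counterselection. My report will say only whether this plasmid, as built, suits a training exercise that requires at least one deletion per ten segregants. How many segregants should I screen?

This edit sits in a transcript that other genes need, and a change aimed at one function can cost another. A mutation meant simply to inactivate a yeast lipid pump also makes both its subunits scarce, for unproven reasons. At lbcA, limited evidence says that an in-frame deletion can be unrecoverable although a co-oriented resistance cassette works, possibly by keeping lolB and ipk expressed. A screen yielding only wild type could therefore make lbcA look essential.

But that error needs me to assign a reason for failure, and I am reporting only a recovery rate. A plasmid that fails through its neighbours is just as unsuitable as one that fails through its target.

I'll run the ordinary screen, genotyping 60 independent, vector-free segregants by PCR. If none carries the deletion, the 95% upper bound is about 3/60, or 5%, and I reject the plasmid. Otherwise I'll compare the frequency and its confidence interval with the required 10%.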